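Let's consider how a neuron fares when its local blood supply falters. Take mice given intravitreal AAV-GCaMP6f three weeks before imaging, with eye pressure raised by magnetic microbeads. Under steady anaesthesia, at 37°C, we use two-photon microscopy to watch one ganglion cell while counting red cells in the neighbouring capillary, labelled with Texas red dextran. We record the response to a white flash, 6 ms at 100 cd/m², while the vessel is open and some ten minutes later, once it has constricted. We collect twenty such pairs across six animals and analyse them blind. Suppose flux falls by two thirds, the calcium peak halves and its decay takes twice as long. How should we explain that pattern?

The second response differs from the first in blood supply, but also in having been preceded by a flash, so adaptation deserves a look. A 6 ms flash at 100 cd/m² delivers 0.6 cd·s/m², which bleaches a negligible fraction of photopigment. Spike refractoriness lasts milliseconds, GCaMP6f transients clear in roughly a second or a few, and adaptation to such a flash fades within seconds to tens of seconds. The interval is about 600 seconds, so recovery would have to be at least ten times slower than expected to matter.

Imaging drift is another candidate. Bleaching reduces baseline and evoked fluorescence together, so it largely cancels in ΔF/F and would not double the decay time. Laser injury could slow the decay, but would have to be substantial after only two recordings. That is unlikely at ordinary imaging powers, and cells beside capillaries that stay open offer a direct comparison.

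The energy budget fits the timing much better. At one third of the red cell flux, oxygen extraction would have to triple to maintain supply from that vessel. Starting from roughly 30–50%, it would need to reach 90–150%, so the reserve runs out. Dissolved oxygen covers only seconds of demand, and ATP and phosphocreatine buffer for seconds to a minute or so. Glycolysis and other capillaries some tens of micrometres away soften the shortfall, making a weakened cell more likely than a silent one.

The likeliest explanation is therefore local metabolic stress from reduced perfusion. Weaker synaptic drive and firing admit less calcium, halving the peak, while slower ATP-dependent pumping and sodium-calcium exchange prolong its removal. The cell is functionally impaired, though not necessarily dying. Because the constrictions were observed and not imposed, causation remains an inference, which recovery of the response when the vessel reopens would strengthen.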